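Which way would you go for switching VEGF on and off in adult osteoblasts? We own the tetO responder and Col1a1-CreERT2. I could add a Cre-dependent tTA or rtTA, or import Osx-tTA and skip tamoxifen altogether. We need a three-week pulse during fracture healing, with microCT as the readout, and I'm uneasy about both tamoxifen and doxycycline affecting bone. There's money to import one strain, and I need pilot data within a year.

I'd import Osx-tTA. It takes one cross, avoids tamoxifen and covers new callus osteoblasts, which tamoxifen given before fracture could miss.

1. Keep breeders and offspring on doxycycline until about twelve weeks. Pilot a low dose, around 40 mg/kg chow, because bone retains it and delays induction.
2. Measure bone VEGF at one, two and four weeks after withdrawal, then time fractures accordingly.
3. Restart doxycycline after three weeks of expression, which leaves early healing largely drug-free.
4. Compare microCT with identically treated Osx-tTA-only littermates, since the common Osx1-GFP::Cre line, which supplies tTA, has its own skeletal phenotype.

Expect some expression in hypertrophic chondrocytes too. Choose Cre-dependent rtTA only if sharp onset or osteoblast restriction outweighs another generation of breeding and exposure to both drugs.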